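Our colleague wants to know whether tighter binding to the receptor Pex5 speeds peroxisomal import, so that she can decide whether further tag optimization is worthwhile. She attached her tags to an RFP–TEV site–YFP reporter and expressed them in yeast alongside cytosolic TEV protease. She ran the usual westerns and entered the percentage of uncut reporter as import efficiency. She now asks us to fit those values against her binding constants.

The fit should wait, because these values could falsely suggest that affinity hardly matters. Reporter can be cut after import, probably by protease carried in with it, which flattens differences between tags.

She should image RFP, whose location records whether import preceded cleavage. With YFP marking peroxisomes and protease levels matched, she can measure B, the background-subtracted ratio of mean peroxisomal to mean cytosolic RFP. She should then plot the imported fraction, f = Bv/(Bv + 1 − v), against affinity, taking the peroxisomal volume fraction v as roughly 0.0085 for glucose-grown yeast.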